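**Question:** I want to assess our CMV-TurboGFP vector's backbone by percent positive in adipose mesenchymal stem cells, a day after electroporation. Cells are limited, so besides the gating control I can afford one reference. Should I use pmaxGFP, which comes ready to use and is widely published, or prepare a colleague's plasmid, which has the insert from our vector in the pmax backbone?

**Best answer:** Your first option changes the source of the signal along with the feature under test. Whenever a measurement responds to both, an advantage in one can masquerade as an advantage in the other. Electrophysiologists meet this when widely spaced electrodes make complex brain waves seem faster, probably by averaging over their differing directions. The condition with more complex waves can win on speed without being quicker.

With percent positive, a plasmid can win by making its cells easier to see, because weak expressers otherwise overlap the negatives. As it turns out, pmaxGFP has that advantage. Give it TurboGFP, a close but nonaggregating relative of its own reporter, and both intensity and apparent efficiency drop. You would be charging that loss to your backbone.

Take your colleague's plasmid, so that both vectors carry an identical reporter. Confirm that the translation start context and the reporter's position in the transcript also match. Use equal moles of DNA, repeat on separate days, and calculate each day's ratios for percentage and intensity. If your vector still lags behind this reference, examine its promoter and intron first.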